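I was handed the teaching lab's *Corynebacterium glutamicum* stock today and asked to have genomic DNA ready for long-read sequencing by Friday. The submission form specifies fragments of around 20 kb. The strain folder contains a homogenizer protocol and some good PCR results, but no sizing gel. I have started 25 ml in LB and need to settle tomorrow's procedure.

Good PCR tells me little about length. The homogenizer could leave me with 2–8 kb, yet detergent by itself probably won't open these cells. I need enzymatic help.

I would normally pass over Zymolyase because there is no yeast glucan here. But the bottle contains protease alongside glucanase, and with detergents it can deliver the size I need. Whether protease really explains that is unsettled, so I won't trim the recipe.

I'll pellet at 4,000 × g for 5 minutes. My 2 ml of resuspension buffer needs NaCl (250 mM), EDTA (2 mM), DTT (5 mM), RNase A (1 mg/ml), SDS, Triton X-100 and Tween-80 (2% each), and Zymolyase 100T (30 units). I'll set one block to 50°C for the first 30 minutes and another to 37°C for the following 3 hours.

Then I'll extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips. I should start a second culture now for a no-enzyme control, since this strain may behave differently. I'll submit only after checking size on a gel and yield by fluorometry.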